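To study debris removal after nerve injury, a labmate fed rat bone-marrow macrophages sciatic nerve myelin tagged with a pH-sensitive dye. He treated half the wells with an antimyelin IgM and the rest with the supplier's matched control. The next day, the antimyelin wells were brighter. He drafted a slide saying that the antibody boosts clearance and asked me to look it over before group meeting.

An IgM that binds no myelin can still change how much myelin cells eat. If his control cut uptake by a third, an ineffective antibody would show a 1.5-fold advantage. His two groups cannot distinguish that from a true boost.

I suggested at least three independent repeats with one more group on every plate: cells and myelin given only the preservative-free buffer used for both antibodies. He should match antibody doses and retain complement with 0.5% unheated serum.

After subtracting background, he should form test/buffer, control/buffer and test/control within each repeat, derive confidence intervals from their logarithms, and show all three. The word "boosts" is earned only when the test/buffer interval sits above 1. Test/control then answers the separate question of whether the boost is particular to his antibody.

The suppression is known only from limited microglial work with a single control product, so his macrophages may behave differently. Control/buffer will tell him, and any shift warrants trying another nonbinding IgM. For now, his slide should say only that the two antibodies differ.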